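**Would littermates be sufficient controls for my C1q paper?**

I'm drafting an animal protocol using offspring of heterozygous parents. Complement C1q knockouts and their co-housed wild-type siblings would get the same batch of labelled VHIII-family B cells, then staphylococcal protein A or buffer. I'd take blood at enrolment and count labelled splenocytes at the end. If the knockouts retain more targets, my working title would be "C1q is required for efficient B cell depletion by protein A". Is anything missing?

**Best answer:** You're missing a comparison of their antibodies. Sharing parents and a cage doesn't guarantee that mice have the same IgG, and protein A can't deplete these cells without IgG. The weak response you anticipate does occur in C1q knockouts. Give them human IgG, however, and depletion increases about twofold to match wild types, so your title would overstate the requirement.

Use the enrolment blood for ELISAs of total IgG, the separate subclasses and protein A-reactive IgG. Don't economise by measuring only the total. At equal doses, mouse subclasses span the range from no detectable activity to complete support of depletion.

If you find no differences, ask about C1q directly by adding it back to knockouts or acutely blocking it in their siblings. If you find differences, your comparison is confounded, and the protocol should continue as follows.

1. Set up four groups per genotype, so that buffer and protein A are each tested with and without an IgG supplement.
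2. Supplement with 1 mg of human polyclonal IgG, injected intraperitoneally 24 hours before you transfer the targets. Specify the reagent exactly, because monoclonal VHIII-family IgG2a can cause rapid death when protein A follows.
3. Dose with buffer or 1 mg of endotoxin-free protein A intraperitoneally once the cells have been in for four hours.
4. Count labelled splenocytes 72 hours after dosing.
5. Work out 1 − (treated recovery / mean buffer recovery). Keep the buffer means separate for each genotype and supplement condition.

Should the knockouts still trail, add-back or blockade comes next. Should they catch up, resist announcing that C1q plays no role, since this experiment can't tell whether the human antibodies repaired an IgG problem or compensated for something C1q normally does. For that outcome, use the title "C1q is not required for B cell depletion by protein A when human polyclonal IgG is supplied".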